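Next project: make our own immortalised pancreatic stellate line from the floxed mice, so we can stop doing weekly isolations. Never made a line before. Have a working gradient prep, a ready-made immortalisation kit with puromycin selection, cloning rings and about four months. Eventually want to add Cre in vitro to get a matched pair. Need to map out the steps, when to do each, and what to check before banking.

Make a polyclonal line first, keep clones as backup, and bank before adding Cre.

1. In weeks 1 to 2, isolate from two or three homozygous floxed mice separately and run a puromycin kill curve (0.5 to 5 µg/ml). Check that the kit's vector has no loxP sites, or Cre could remove the immortalising gene. SV40 large T is the dependable choice for mouse cells. Gradient preps can carry mesothelium, which would be immortalised too. The amount is unpredictable, so co-stain an aliquot for GPM6A (mesothelium) and SCA1 (stellate-type fibroblasts). Above roughly 5% mesothelium, sort retinoid-positive, SCA1-positive cells before passaging, excluding F4/80, CD45 and CD31.

2. In weeks 2 to 4, assuming a viral kit, transduce dividing passage 1 cells with 4 to 8 µg/ml polybrene, wait 72 hours, then select until untransduced controls die.

3. In weeks 4 to 8, freeze early pools and keep passaging until they clearly outlast unselected primary cells.

4. In weeks 8 to 12, ring-clone if the pools look mixed or contain GPM6A-positive cells, keeping at least three clones.

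5. In weeks 12 to 14, check genotype, target expression, mycoplasma, Dpt, desmin, alpha-SMA and TGF-beta response, and exclude Epcam, Ptprc and mesothelial Msln and Upk3b. An activated phenotype is expected. Then bank ten vials per line.

6. In weeks 14 to 16, treat one culture in parallel with adenoviral Cre or GFP control, avoiding a second puromycin selection, and confirm deletion by PCR and protein. Remaking the pair from frozen stock will limit drift.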